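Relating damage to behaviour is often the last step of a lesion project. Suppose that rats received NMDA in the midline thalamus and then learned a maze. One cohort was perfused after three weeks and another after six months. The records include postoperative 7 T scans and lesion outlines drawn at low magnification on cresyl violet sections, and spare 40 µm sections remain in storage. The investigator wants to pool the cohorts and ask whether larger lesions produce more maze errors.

The unequal survival times matter most here. Cresyl violet stains glia as well as neurons, obscuring the lesion border. Low-power tracing captures roughly half the damage, and less after months, probably because gliosis subsides. Equal lesions would therefore enter the regression with different sizes.

Remeasure before pooling. Immunostain the spare tissue for the neuronal marker NeuN. Starting at random, outline the neuron-free zone, including gliosis, on every fourth section. Volume equals summed area × 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error exceeds 7%, then regress maze errors on this volume, allowing for cohort.

The scans answer a different question. At 7 T, the bright T2 region is distinct and largest one hour after NMDA, whereas vehicle leaves almost none, so it identifies successful infusions. However, it averages about five times the final volume, and the ratio varies too widely for division to correct it.

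Findings differ between laboratories. Check yours by tracing adjacent sections with both stains in each cohort, measuring an intact structure too to exclude unequal shrinkage.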